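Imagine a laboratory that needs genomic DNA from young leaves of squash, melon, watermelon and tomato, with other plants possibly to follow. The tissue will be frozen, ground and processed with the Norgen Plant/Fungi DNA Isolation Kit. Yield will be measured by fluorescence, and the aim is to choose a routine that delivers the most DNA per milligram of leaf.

Lyse these four crops at about 25°C for 10 minutes, changing nothing else. The reasoning starts from what is measured:

Yield per milligram = eluate concentration × elution volume ÷ tissue mass.

This counts only DNA that survives the entire procedure. The customary 65°C is intended to assist lysis, but that need not put more DNA in the eluate. Here it puts in less, for reasons not yet pinned down. Omitting it multiplies yield by about 3 for squash and about 1.5 for the other three.

Is omitting the heat sure to work? No, it is not a general rule. Expect the gain for these leaves with this kit, but the grass Brachypodium hybridum does better heated, and other crops, tissues or kits could lose DNA too.

The formula supplies the check, since fixing mass and volume makes concentrations comparable. Divide six to ten frozen powders into equal halves, lyse one half at each temperature for 10 minutes, elute identically, and compare fluorometric yields and absorbance ratios. Switch the four crops now, and switch new material only if room temperature consistently equals or exceeds heating.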